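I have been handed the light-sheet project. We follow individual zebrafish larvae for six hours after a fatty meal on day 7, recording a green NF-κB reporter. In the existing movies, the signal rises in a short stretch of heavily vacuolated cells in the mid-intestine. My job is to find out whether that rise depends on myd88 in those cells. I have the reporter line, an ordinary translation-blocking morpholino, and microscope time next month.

Those vacuoles catch my eye, because they mark the enterocytes that sample the lumen by pinocytosis. They should collect morpholino straight from the water. I would normally worry about it remaining in endosomes, but in these cells enough gets through to reduce expression. An egg injection would be mostly spent by day 7, and gavage adds needless handling.

I will start bathing larvae in 20 µM oligo on day 6, a full 24 hours before the meal, with siblings in matched control oligo. Exposure has to continue through feeding and imaging, so the mounting medium and surrounding water need it too. At 20 nmol per millilitre, a small sample holder makes sense. The oligo stays untagged, since fluorescein would contaminate my green channel.

I will compare each fish's rise over baseline within the vacuolated segment alone, as I cannot assume delivery to the anterior gut or leukocytes. Knockdown will be incomplete, so an unchanged trace would not clear myd88.

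The approach has little validation behind it. I will stain for the protein in that segment, allow about 48 hours if it is stable, and confirm any effect with a second oligo.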